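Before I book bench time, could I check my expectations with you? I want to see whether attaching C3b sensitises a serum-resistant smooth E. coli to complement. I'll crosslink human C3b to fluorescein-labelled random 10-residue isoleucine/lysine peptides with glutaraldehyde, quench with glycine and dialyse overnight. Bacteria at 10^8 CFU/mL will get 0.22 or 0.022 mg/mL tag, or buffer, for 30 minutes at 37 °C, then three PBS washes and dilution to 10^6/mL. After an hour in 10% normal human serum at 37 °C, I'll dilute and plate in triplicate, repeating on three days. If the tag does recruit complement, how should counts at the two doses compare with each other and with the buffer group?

My first question is whether the tag could lower counts by itself, since isoleucine/lysine peptides can damage membranes. At 0.22 mg/mL, I have roughly 1 µM C3b, and even ten peptides per protein would be only about 15 µg/mL of peptide. Direct killing would need considerable potency against a dense suspension within 30 minutes. Ten-residue random chains are generally weak at this, crosslinking consumes some of their charge and tethers them to a bulky protein, and dialysis and washing reduce free material. I think substantial direct killing is unlikely, though tagged cells in heat-inactivated serum would confirm that and reveal any clumping.

I also wonder whether both doses might saturate the surface. They supply roughly seven million and seven hundred thousand C3b molecules per cell, but only a fraction will bind, survive three washes and remain active. The tenfold difference should therefore still matter, although convertase amplification could narrow it.

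If the tag recruits complement, I expect the fewest colonies at 0.22 mg/mL, an intermediate count at 0.022 mg/mL, and the most with buffer, which should stay near or above 10^6 CFU/mL. The low dose may sit close to buffer, and I would not expect killing to scale tenfold.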